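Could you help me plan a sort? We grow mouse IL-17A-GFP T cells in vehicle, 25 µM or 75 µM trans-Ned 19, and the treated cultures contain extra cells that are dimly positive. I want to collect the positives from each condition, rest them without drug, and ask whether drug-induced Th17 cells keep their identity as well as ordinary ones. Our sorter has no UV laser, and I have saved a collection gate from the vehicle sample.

Dim green events can arise in two ways here: a cell expresses a little GFP, or it carries fluorescent trans-Ned 19, which can register in that detector without any UV laser. Your saved gate could therefore collect more nonexpressing cells as the dose rises, in every sort. After resting, they would look like Th17 cells that had lost their identity.

Settle the collection gates first. Prepare nonreporter T cells in vehicle, 25 µM and 75 µM, activated, incubated and washed just like your reporters. Run them on the sorter at the same settings and mark the 99.5th percentile of each. Collect reporter cells only above the mark belonging to their own concentration.

Also see how many treated nonreporter cells enter your saved gate. That is its false-positive rate, and you need your own measurement because only one laboratory's evidence supports this effect. If neither dose shifts them, one gate will do.

Finally, check Il17a transcript in a portion of each freshly sorted population, so that any later loss has a verified starting point.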